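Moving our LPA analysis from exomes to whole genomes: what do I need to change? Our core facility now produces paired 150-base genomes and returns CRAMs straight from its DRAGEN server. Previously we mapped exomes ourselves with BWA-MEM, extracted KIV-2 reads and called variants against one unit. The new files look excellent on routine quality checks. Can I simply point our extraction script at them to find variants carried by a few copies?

Best answer: Redo the genome mapping before running that script. Routine quality checks say little about how reads were shared between KIV-2 and its almost identical neighbors. Your script inherits that allocation. The one-unit step never sees reads assigned outside your interval, and it turns foreign reads into apparent mutations. Even aligners meant to be equivalent cannot be presumed interchangeable here.

Ask the core for FASTQs. Failing that, decode each full CRAM with its original reference, collate by name and write out read pairs. Map them all against the entire genome, reproducing your validated BWA release, parameters and reference. Remapping only the LPA slice leaves the original selection in place.

I cannot say how much DRAGEN would change your results, since the evidence on upstream pipelines is sparse. Try both versions of several genomes, and retain the core's alignments only if the calls agree.

You have also changed library design, so verify a subset with repeat-specific amplicons, including KIV-2B carriers and noncarriers. Finally, remember that whole-genome read depth is usually lower, which limits detection at small fractions.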